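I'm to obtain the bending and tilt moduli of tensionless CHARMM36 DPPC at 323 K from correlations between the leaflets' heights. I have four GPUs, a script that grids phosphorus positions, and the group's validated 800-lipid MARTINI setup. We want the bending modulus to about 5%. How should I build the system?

That 800 was approved for a different model. A working number carries the properties of whatever it was tuned on. Calcium imagers meet this when amplitude norms from an older indicator make healthy animals look impaired with a faster one, probably partly because its signal builds up less.

My hidden norm is the wavevector qd below which the leaflets undulate together. Copying the box assumes MARTINI's 1.1 nm⁻¹, but CHARMM36 gives 0.82. Fitting below 0.9qd, I would have two distinct wavevector magnitudes for three unknowns.

So the MARTINI box is too small, however long it runs. I'll build 1,800 lipids, about 24 nm across, giving four magnitudes, and fit qd alongside both moduli. The longest waves relax slowly, so to approach 5% I'll budget well beyond 700 ns.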